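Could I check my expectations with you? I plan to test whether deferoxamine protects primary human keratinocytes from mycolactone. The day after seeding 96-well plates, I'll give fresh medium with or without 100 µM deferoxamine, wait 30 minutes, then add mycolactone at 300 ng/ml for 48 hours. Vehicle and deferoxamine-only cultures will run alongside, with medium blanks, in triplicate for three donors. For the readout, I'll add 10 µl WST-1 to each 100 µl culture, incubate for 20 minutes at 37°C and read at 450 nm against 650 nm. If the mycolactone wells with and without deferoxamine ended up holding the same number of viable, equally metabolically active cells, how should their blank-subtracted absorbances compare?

Let's put the two wells side by side. We have the same viable cells, metabolic activity, mycolactone and incubation time, so we need to ask whether deferoxamine itself adds a signal that a plain medium blank would miss.

Colour is one candidate, because iron-bound deferoxamine absorbs near 450 nm and the 650 nm reference won't remove that. However, the amount formed is limited by iron, which is only a few micromolar in typical keratinocyte media. With an extinction coefficient of roughly 2,500 per molar per centimetre and a 3 mm path, we get a few thousandths of an absorbance unit, against a likely cell signal of tenths.

Could the chelator change the dye chemistry? WST-1 is reduced through an electron mediator that needs no free iron, and deferoxamine is a poor direct reductant, so we expect little in 20 minutes. Two days of iron depletion could certainly alter growth and metabolism, which our deferoxamine-only cultures will reveal, but here we have stipulated that those end up equal.

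So we should expect essentially the same blank-subtracted absorbance with and without deferoxamine, within ordinary well-to-well scatter. A clearly higher reading with deferoxamine would point to more viable cells or greater metabolic activity.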